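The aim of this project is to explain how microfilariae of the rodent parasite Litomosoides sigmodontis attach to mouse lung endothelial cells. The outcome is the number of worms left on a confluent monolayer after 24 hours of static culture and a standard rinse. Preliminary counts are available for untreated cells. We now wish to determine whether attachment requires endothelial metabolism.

The primary comparison will be between live monolayers and unfixed monolayers verified as inactive. Fixed cells are unsuitable for this role because aldehydes can increase Brugia binding to umbilical vein endothelium by an order of magnitude, whereas azide appears to change it little. Support is limited and mixed across laboratories, so both treatments must be tested afresh in this system.

We will first titrate sodium azide upward, expecting to need millimolar levels, and select the lowest inactivating dose that preserves confluence. Treatment will last two hours at 37°C and be followed by five warm PBS washes.

An experiment will qualify for analysis only if metabolism is suppressed and coverage is intact both after washing and at 24 hours. This is the key criterion, since recovery could produce false equivalence. Worm motility must also be normal, and counts in coated cell-free wells must be low, to guard against carryover and worm damage.

All arms will run together with identically handled serum from one lot, because heat inactivation reduces complement-dependent attachment. A secondary arm, fixed for ten minutes in 4% formaldehyde and thoroughly washed, will assess surface modification only. The inoculum will be piloted so that live counts exceed background and a tenfold or greater rise remains countable, with many worms still free.

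Each independent experiment will contribute d = ln(treated count/live count). We will report exp[mean(d) ± t × SD(d)/√n] as a 90% interval, with n − 1 degrees of freedom. Our chosen equivalence margin is 0.67 to 1.5, and pilot variability in the azide ratio will determine n.

An azide interval wholly within that margin will indicate that ongoing metabolism is unnecessary. A clear reduction will suggest that activity contributes, and a wide interval will be inconclusive. An increase restricted to fixed wells will be attributed to fixation chemistry rather than cell death.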